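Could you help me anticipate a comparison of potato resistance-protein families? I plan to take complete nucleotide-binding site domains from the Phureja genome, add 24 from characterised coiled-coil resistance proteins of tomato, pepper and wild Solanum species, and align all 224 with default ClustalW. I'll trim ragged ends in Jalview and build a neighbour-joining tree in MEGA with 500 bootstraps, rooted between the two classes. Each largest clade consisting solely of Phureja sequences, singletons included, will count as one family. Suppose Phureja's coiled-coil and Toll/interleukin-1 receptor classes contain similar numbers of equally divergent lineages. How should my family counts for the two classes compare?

Consider what each Phureja domain encounters. It is aligned, loses its ragged ends and is joined to its nearest relatives. Foreign sequences could shift its position, but with complete domains anchored by conserved motifs, 24 additions should mostly disturb weakly supported branches. It reaches the counting step with its relationships largely intact.

Its family then expands towards the root until the next node would admit a non-Phureja sequence. A coiled-coil domain soon meets one, because many resistance lineages predate the separation of potato, tomato and pepper. Each reference also disqualifies every clade containing it, so the Phureja branches along its path to the root become separate families. A Toll/interleukin-1 receptor (TIR) domain never meets a reference, since all 24 are coiled-coil proteins. Its family expands to include the entire class, even in a perfectly accurate tree.

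Provided the classes separate as expected, the result will be one TIR family and many coiled-coil families, roughly dozens, despite equal underlying diversity. That contrast reflects the choice of references. A fair comparison requires applying the same sequence-identity or tree-distance threshold to the Phureja sequences of both classes, with references used only to name the resulting families.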